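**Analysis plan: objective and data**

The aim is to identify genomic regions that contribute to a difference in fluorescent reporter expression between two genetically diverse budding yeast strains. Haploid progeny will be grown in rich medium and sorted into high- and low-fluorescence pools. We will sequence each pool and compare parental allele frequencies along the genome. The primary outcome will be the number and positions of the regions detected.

The primary population will undergo three meioses, with unselected intermating between them, to shorten linked blocks. In yeast reporter crosses this exposes considerably more loci than a single meiosis, a deficit that additional sorting does not repair. Because results differ between laboratories, a one-meiosis population will be sorted and sequenced identically. Peaks will be called at a common false discovery rate, estimated from sorts that ignore fluorescence. We expect clearly more peaks after three meioses. That outcome will fix three for subsequent crosses, and otherwise the time will go to replication.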